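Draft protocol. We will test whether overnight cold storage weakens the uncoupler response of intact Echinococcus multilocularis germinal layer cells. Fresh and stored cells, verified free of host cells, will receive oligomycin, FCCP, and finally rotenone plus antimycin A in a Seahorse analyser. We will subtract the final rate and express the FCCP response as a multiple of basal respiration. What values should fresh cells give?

Comments. Host contamination is the obvious concern, but you have excluded it. My concern is that a drug defines your zero. Whenever such a drug fails to act, real activity is booked as background and subtracted away. Here that would leave basal respiration near zero or negative, so expect meaningless multiples that could hide or mimic storage damage.

These cells can ignore rotenone plus antimycin A while responding to FCCP, so the remainder cannot be assumed non-mitochondrial. The evidence is thin and the cause unknown. Revise as follows.

1. Pilot the inhibitors against vehicle, checking the stocks on mammalian cells. If only the parasite cells fail to respond, drop the injection and subtraction.
2. Give 1.5 µM oligomycin, then titrated FCCP (probably 0.4–0.5 µM) or DMSO.
3. Divide each well's rise by its rate just before that injection, which must be well above cell-free background.
4. Confirm depolarization with 0.1 µM TMRE, a membrane potential dye.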